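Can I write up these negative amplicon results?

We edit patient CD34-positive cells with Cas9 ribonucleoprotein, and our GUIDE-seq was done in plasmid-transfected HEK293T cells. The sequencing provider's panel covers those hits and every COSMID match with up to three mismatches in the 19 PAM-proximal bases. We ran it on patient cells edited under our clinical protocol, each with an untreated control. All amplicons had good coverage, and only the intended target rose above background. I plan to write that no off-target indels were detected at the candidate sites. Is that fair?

The usual approach is to resequence the cell-line hits in the therapeutic cells, and its flaw is that those hits may be the wrong places to look. Tag integration overlooks some low-frequency cuts, and a site's rank in a transfected line need not carry over to primary cells. A panel drawn only from GUIDE-seq can thus come back clean while a site found by sequence similarity is being edited.

Your provider's panel already contains the COSMID matches, though, and you read it out in patient cells under clinical conditions. That gap is absent, so your interpretation is fair and you can write it up as planned.

Describe how the candidates were chosen, how many you tested, which Cas9 and dose you used, and how many patients contributed. Tabulate treated and control indel frequencies for each locus, and put the detection limit in the sentence that states your conclusion. Include the ordinary qualifications that no candidate panel is exhaustive and that short amplicons do not assess large deletions or rearrangements.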